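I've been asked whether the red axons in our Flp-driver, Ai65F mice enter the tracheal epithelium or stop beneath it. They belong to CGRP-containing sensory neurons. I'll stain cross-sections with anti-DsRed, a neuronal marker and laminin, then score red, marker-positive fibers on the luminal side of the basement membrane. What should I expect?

Fine endings might be too dim, but the antibody staining addresses that. I am, though, using a reporter assumed to be silent until activated, and disabled systems often retain some output. Bacteria deprived of an enzyme supplying a surface sugar can still respond to a protein that requires it, possibly through leftover sugar.

Ai65F can likewise color tracheal vessels without Flp, which would mislead me if I were listing cells that express the gene. To alter this answer, however, vessels would have to enter my count. The epithelium has no blood vessels, and I'm scoring only identified axons within it.

I expect fine red endings between epithelial cells, as is usual for CGRP fibers, and perhaps red vessels underneath. I'll score the sections as planned.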